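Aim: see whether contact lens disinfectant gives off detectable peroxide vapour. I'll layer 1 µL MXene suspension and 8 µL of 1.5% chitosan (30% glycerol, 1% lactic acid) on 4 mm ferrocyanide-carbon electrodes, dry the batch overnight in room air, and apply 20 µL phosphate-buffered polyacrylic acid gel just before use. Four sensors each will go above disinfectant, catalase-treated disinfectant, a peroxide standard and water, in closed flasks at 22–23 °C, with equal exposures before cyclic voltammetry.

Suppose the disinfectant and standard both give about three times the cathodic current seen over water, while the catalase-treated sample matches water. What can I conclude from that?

Peroxide vapour dissolves in the buffered gel and oxidises the electrode's ferrocyanide mediator, which is then reduced during the cathodic sweep. More peroxide uptake therefore gives more cathodic current. Since the sensors sit above the liquid, whatever produces the signal has to travel through the headspace.

The water flasks account for humidity, oxygen and the background from the coating. Any MXene oxidation during overnight drying is shared across the batch, and the response to the standard confirms that the sensors still work. Catalase supplies the specificity: it destroys peroxide while leaving other volatile ingredients essentially unchanged, so an unrelated vapour would still have raised the current in that group.

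Provided that the threefold difference clearly exceeds the scatter among the four replicates, the conclusion is that the disinfectant gives off detectable hydrogen peroxide vapour in a closed flask at 22–23 °C. Its response is comparable to the standard's under these conditions. The ratio is a measure of signal, and converting it to a vapour concentration would require a calibration series.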